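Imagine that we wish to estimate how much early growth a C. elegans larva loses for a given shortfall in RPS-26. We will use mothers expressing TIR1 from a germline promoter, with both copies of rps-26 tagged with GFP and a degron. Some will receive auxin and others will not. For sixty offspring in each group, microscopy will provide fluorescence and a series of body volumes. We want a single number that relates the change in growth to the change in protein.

A hasty analysis would take equal growth in the two groups to mean that larvae tolerate a shortage of RPS-26, when there may have been no shortage at all.

Let f be the fractional drop in protein at hatching, and b the growth sensitivity we want. For small changes, approximate the growth rates by

g(treated) / g(control) = 1 − b × f.

If f is zero, the rates match whatever b is. We therefore need a treatment that makes f positive, and giving mothers auxin does not guarantee it. With sun-1p::TIR1, hatchling RPS-26 falls and early growth slows. With a gld-1p line, hatchling levels stay the same even at 1 mM. Activity confined to the distal germline is one candidate explanation and low TIR1 output is another, with neither established. Other gld-1p insertions might work.

The procedure follows from this.

1. Use sun-1p::TIR1, raising well-fed mothers at 25°C without auxin until L4.

2. Give them 250 µM IAA for 24 hours, collect embryos, and hatch these without auxin.

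3. Take controls from untreated mothers of the same strain. The tag slightly reduces body size, so it must be present on both sides of the ratio.

4. Measure mean background-corrected GFP per pixel, F, at hatching. Calculate f = 1 − F(treated)/F(control), expecting about 0.1. Titrate auxin to adjust it, and check the auxin and degron if it is near zero.

5. Image every 10 minutes. Obtain g as the slope of log volume from about 2.5 to 6 hours after hatching. Later windows understate the effect, since protein and growth largely recover during L1.

6. Calculate b = [1 − g(treated)/g(control)] / f.

This relates growth to the deficit at hatching, without separating reduced maternal loading from degradation in the embryo. Build the experiment on sun-1p, and calculate b only when f is clearly above zero.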